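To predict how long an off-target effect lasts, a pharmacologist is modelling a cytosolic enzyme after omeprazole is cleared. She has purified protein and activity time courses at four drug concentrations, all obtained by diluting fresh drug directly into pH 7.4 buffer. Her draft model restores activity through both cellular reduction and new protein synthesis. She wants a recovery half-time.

Let E be the active fraction, D the drug concentration, r the reactivation constant and d the protein turnover constant. If both enzyme forms turn over equally, dE/dt = −k₂DE + (r + d)(1 − E). After clearance, the recovery half-time is ln2/(r + d).

The answer therefore hinges on r. Borrowing a value from disulfide chemistry assumes acid activation. At neutral pH, omeprazole can form reduction-resistant adducts, probably thioethers at benzimidazole carbon 2, so r may be zero. Establish this as follows.

1. Keep the drug's pH history fixed. Ideally, include acid-activated drug at the same final pH as a comparison.

2. Fit each excess-drug time course to A(t) = A₀exp(−kt). Since k = k₂D, the slope of k against D gives k₂.

3. Add 5 mM DTT to aliquots near 75%, 50% and 20% activity, alongside a DTT-free reaction. Quenching sets D to zero, and a tube has no turnover, leaving dE/dt = r(1 − E). A plateau thus means r is negligible. Early additions help separate stable adducts from accumulating damage.

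4. Count thiols before and after 15 minutes with DTT. Centrifuge, desalt and remeasure protein, since modified enzyme may precipitate. With Ellman's reagent in SDS and a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration). Recovery of thiols and activity suggests a disulfide, thiols alone suggests lasting damage, and neither suggests a resistant adduct.

5. Check folding by circular dichroism and assembly by size exclusion. Search tandem mass spectra of reduced protein for calculated benzimidazole-only and two-ring shifts, and identify the inactivating cysteine by mutation.

6. Repeat the reduction in denaturant to test for a buried disulfide, because evidence for the thioether is narrow and indirect.

If activity never returns, use ln2/d, making recovery as slow as protein replacement. If it returns, measure r with physiological reductant.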